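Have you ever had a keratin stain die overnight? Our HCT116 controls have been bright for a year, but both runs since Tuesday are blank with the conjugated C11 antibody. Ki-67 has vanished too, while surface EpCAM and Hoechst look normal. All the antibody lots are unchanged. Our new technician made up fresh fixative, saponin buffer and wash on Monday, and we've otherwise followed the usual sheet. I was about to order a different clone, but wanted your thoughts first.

Hold off on the new clone. Losing two intracellular stains while EpCAM and Hoechst survive points to failed permeabilisation, since neither survivor needs it. The likely causes, in order, are:

1. The saponin buffer is too weak or lacks saponin. Remake it at 0.1% (100 mg per 100 mL) in PBS with 1% BSA, or your sheet's usual strength.
2. Saponin was left out of the wash or antibody diluent. Its effect is reversible, so keep it present throughout intracellular staining and the washes.
3. The fixative is too strong and is masking epitopes. Check the dilution against the stock bottle, and use 2 to 4% formaldehyde for 10 to 15 minutes.

To separate these in one run, fix HCT116 with either Monday's fixative or a fresh batch. Split each three ways: Monday's buffers, remade saponin buffers, and 0.1% Triton X-100 for 10 minutes. If remade buffers or Triton rescue both sets, permeabilisation is the problem. If only cells in fresh fixative stain, replace Monday's batch. Should everything stay blank, try ice-cold methanol for 10 minutes on unfixed cells before suspecting the antibody.

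Meanwhile, shake Monday's buffer, as saponin should give a lasting foam (though BSA foams too). Go through the recipes with your technician, since the sheet may omit something everyone else does by habit.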